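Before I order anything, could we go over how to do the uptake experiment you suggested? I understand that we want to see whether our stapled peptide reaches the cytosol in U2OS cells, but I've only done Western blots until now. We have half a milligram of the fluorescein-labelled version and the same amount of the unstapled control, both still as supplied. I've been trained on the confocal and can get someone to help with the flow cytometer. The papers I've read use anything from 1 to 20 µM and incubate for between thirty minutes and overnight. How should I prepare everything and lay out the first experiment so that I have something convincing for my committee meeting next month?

I'd start with 5 µM for four hours, using live-cell confocal to see where the peptide goes and flow to measure total uptake. Flow alone cannot distinguish cytosol from endosomes. You'll need glass-bottom dishes, phenol red-free medium, Hoechst, LysoTracker Deep Red, a far-red viability dye and an LDH kit.

1. Warm the vials before opening, spin them and dissolve to 2 mM in DMSO, which takes 125 µL for a 2,000 Da peptide. Check a dilution in pH 9 buffer at 494 nm (extinction coefficient roughly 75,000 per molar per cm). Freeze aliquots in the dark.
2. The day before, seed about 20,000 cells per well in an eight-well imaging chamber and 60,000 per well in a 24-well plate.
3. Treat with each peptide at 1, 5 and 10 µM in complete medium, matching DMSO at 0.5%. Include vehicle alone, and add a one-hour point for flow. Duplicate flow wells are enough.
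4. For imaging, add Hoechst and 50 nM LysoTracker for the last 30 minutes, wash three times and image promptly with identical settings. Don't fix the cells, because fixation redistributes peptides.
5. For flow, wash, trypsinise to reduce surface-bound peptide and keep on ice. Record median fluorescence from 10,000 live single cells.
6. Measure LDH in the treatment medium, since membrane damage can masquerade as delivery.

Diffuse cytoplasmic and nuclear signal in healthy cells supports cytosolic entry, while puncta suggest endosomes. Acid quenches fluorescein, so you will underestimate the trapped fraction. If signal is weak, try two hours without serum, which can bind stapled peptides.

Use week one as a pilot, then repeat the best condition on three separate days. Show your committee matched images, nuclear intensity per cell, flow and LDH. Cleaved dye can also look diffuse, so check peptide integrity in lysate by HPLC if possible. For firmer evidence later, use the chloroalkane penetration assay, which needs a newly tagged peptide and HaloTag cells.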